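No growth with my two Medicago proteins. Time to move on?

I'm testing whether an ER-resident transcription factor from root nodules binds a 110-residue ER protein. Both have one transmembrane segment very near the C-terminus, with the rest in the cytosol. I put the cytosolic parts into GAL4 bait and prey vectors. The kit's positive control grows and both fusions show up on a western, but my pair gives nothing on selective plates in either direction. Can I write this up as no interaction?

Best answer: Not yet, because you haven't tested the whole proteins. In tail-anchored proteins, the piece you left off may be the binding site or may line the partners up. Leaving it on is compatible with ordinary GAL4 two-hybrid, even though the readout is nuclear.

Reclone both genes all the way to their natural stop codons, with the GAL4 domains in front, as bait and as prey. Treat those as your main experiment and keep your current plasmids for comparison. Plate full with full, full with short, short with full, and short with short, both ways round. Score histidine selection and the tougher adenine selection. Add empty vectors, an unrelated ER tail-anchored protein and preferably a close relative, since soluble controls won't catch sticky helices.

If only anchored pairs grow and the controls stay blank, the signal needs the anchor region, though that could reflect localization rather than helix contact. Confirm by co-localization and reciprocal co-IP with N-terminal tags. This has been shown for few proteins, so if yours still give nothing, try split-ubiquitin.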